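**Study guide: lingering labels**

Knees and spine can light up in a PET scan of a mouse given radiolabelled cells, even when few cells have gone there. Dying cells shed their radioactive metal, which collects in bone. In general, a label that survives its carrier can suggest a presence that isn't real.

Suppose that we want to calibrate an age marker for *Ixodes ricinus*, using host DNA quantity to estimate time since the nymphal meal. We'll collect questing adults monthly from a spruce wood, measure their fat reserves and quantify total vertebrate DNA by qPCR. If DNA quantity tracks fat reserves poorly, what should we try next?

This clock assumes that all the label belongs to one source. Anything remaining from another adds to the reading.

| PET | Ticks |
|---|---|
| Radioactive metal | Host DNA |
| Intact cells | Latest meal |
| Metal from dead cells | Remains of the larval meal |

Older DNA could make an adult seem more recently fed, and spoil the calibration. Whether it explains a poor fit needs testing.

Larval host DNA can endure two molts and may be all that is detected. Switching to host-specific assays won't by itself help, because one host can be either meal, and two can be both. Findings elsewhere are mixed, so rear ticks on one blood as larvae and another as nymphs. Assay the adults for each, in triplicate, at several known ages. Unless the larval signal proves negligible, don't date wild adults this way.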